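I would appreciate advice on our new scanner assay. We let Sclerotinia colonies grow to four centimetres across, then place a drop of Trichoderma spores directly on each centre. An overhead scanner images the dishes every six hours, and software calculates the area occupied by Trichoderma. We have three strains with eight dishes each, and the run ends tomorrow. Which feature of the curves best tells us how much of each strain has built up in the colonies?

Your curves arise from light reflected off the colony surface, with each pixel classed as Trichoderma or host. A pixel counts once however thick the growth is, and hyphae travelling underneath along the agar go uncounted. No curve feature reliably recovers that missing amount, so I would finish with absolute qPCR.

1. After the last scan, record sporulation and section one dish per strain vertically. Evidence across hosts is sparse, so see where yours is invaded.
2. From each remaining dish, lift all mycelium within the Sclerotinia boundary, including the lowest layer. Weigh, freeze and homogenize it, then extract a weighed portion.
3. Amplify a Trichoderma-specific, single-copy target alongside tenfold standards and a host-only control.
4. Read copies per reaction from the standard curve, then multiply by dilution factor × (elution volume/template volume) × (harvest mass/extracted mass).
5. Compare log10 totals between strains, with dishes as replicates.

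Keep the curves for describing the speed of surface spread. The DNA totals include spores and dead cells, and do not establish that Sclerotinia was killed.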